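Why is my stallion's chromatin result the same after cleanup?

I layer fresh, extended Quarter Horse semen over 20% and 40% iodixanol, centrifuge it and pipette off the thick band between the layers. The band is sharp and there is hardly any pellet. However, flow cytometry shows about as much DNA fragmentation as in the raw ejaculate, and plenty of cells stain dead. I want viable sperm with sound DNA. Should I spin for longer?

A longer spin will not help, because the cells you want to lose are too light to enter your bottom layer. Nearly all stallion sperm float on 40% iodixanol (1.215 g/ml), which makes it only a cushion.

The boundary you are missing is 30% (1.163 g/ml). Most intact sperm are lighter than this, while dead and fragmented ones tend to be heavier. Suspend the semen at that density and the two groups travel in opposite directions.

1. Mix two parts 60% iodixanol stock with one part isotonic buffer to make 40%. Mix one part stock with two parts buffer to make 20%.
2. Dilute gel-free semen with an equal volume of warm extender. Combine this with an equal volume of stock to reach 30%.
3. Put 2 ml of 40% in a 15 ml tube, overlay 2 ml of the semen mixture, and finish with 2 ml of 20%.
4. Centrifuge for 20 minutes at 1,000 × g at room temperature.
5. Take off the surface band. Its sperm are mostly malformed, even though their DNA scores well.
6. Harvest the band at the 20%/30% interface, keeping your tip well above the damaged cells on the cushion.

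Expect to recover roughly half the sperm, with much less fragmentation. A badly affected stallion may yield only about a fifth, which could mean low-dose deep intrauterine insemination.

On your first run, measure fragmentation, viability, motility and morphology in the starting semen and all three bands. Dead and fragmented cells should be concentrated in the lowest. Recovery is band volume multiplied by sperm concentration, divided by the total sperm loaded.

That check matters because experience with this procedure covers few stallions. It has not been tested for pregnancy rates, frozen semen or whole ejaculates.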